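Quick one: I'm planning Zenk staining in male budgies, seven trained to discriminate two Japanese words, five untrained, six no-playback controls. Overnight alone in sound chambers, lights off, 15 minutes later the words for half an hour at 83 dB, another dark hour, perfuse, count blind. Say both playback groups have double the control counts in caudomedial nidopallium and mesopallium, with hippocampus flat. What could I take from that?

You could conclude that hearing the playback induces Zenk in both higher auditory regions, caudomedial nidopallium and mesopallium, and that the response doesn't require discrimination training.

Overnight isolation gives you a low baseline, and perfusing 90 minutes after sound onset suits Zenk protein. The controls share the chamber and darkness, while the flat hippocampus argues against a brain-wide rise or generally heavier staining in the playback birds.

I did wonder about the birds calling back, since hearing their own voices could drive the same regions. But to explain a doubling, they would have to vocalise substantially in both playback groups, enough to rival half an hour of words at 83 dB. Budgies alone in the dark generally stay quiet, and your lights go off 15 minutes beforehand and stay off. A few calls would add little, so that doesn't change my reading.

Similar counts in trained and untrained birds mean you detected no training effect on the number of labelled cells, though seven versus five could miss a modest one. Because the comparison is with silence, the finding is a response to this sound, with selectivity for words untested. I'd write it up as roughly twofold playback-induced Zenk expression in both auditory regions in trained and untrained males, with no detectable hippocampal change.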